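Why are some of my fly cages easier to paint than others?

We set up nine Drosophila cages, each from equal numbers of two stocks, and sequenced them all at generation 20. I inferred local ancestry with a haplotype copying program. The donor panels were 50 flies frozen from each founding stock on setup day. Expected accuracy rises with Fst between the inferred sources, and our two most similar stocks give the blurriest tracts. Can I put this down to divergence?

Yes, that is the natural reading for your design.

Source Fst becomes misleading when the donors are only loose stand-ins for unsampled ancestors. Panels that are about equally related to both sources give the program little to tell them apart by, however much the sources differ. That is when a measure of panel contrast, Rst, helps with diagnosis.

Your donors were frozen from the founding stocks themselves, so differences between the sources are directly represented in the panels. Your cages also share their age, starting proportions and panel size. Under those conditions, more divergence means more informative sites per tract and more confident calls.

Go ahead and plot expected accuracy against source Fst. Use the Weir–Cockerham estimator with site-specific counts, because the amount of material assigned to each source varies along the genome, and sum numerators and denominators across sites before dividing. Label the accuracy as expected, since it comes from the model's own probabilities. You can report that the closest pair of stocks is the hardest to resolve because fewer variants distinguish them.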